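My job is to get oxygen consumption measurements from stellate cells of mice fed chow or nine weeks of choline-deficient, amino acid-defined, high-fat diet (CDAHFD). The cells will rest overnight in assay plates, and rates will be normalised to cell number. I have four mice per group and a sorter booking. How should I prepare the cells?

The instrument credits my cells with everything that respires in the well, and half my samples come from diseased organs. Such tissue can contain microbes from the outset. Working aseptically won't remove them, and a night's incubation will amplify them.

CDAHFD liver is prone to this, probably through leakage of bacteria from the gut, even when the same technique gives clean chow cells. Their oxygen use would inflate only the diet readings, and I might call that metabolic activation.

I'll therefore make every buffer after the EGTA perfusion with 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin, and use antibiotics overnight. These could affect respiration themselves, so chow cells get exactly the same. I'll try one pair first with a buffer-only well, looking for bacteria before the assay and daily afterwards.

I also mustn't assume fibrotic stellate cells have all shed their fat. This diet yields a fragile, droplet-rich, green-autofluorescent population that appears stellate. I'll gate it separately against chow, check desmin, CD45 and F4/80, and count live cells by hand before plating.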